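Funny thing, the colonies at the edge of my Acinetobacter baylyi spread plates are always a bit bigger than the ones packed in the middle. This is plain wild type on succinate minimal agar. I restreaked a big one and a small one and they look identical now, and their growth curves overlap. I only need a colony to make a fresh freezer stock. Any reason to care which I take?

No, either will do. Colonies at the edge have fewer neighbours competing for succinate, so they grow bigger, and your matching restreaks and growth curves show that the difference wasn't inherited.

Take a well-isolated colony from either restreak, grow it overnight at 30°C, add glycerol to 15 to 20% and freeze at -80°C. Make a second vial as an untouched backup.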